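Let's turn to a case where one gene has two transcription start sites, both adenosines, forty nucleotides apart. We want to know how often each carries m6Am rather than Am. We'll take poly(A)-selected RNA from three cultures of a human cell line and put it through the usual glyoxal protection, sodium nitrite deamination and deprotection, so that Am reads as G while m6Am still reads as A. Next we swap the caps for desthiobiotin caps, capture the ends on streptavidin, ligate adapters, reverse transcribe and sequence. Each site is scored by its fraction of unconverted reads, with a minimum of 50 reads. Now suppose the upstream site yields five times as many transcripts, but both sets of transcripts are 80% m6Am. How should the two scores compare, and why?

I first ask what nitrite mapping normally relies on. For internal m6A, it assumes that all reads covering a position report the same kind of nucleotide. That could fail here, because every upstream transcript carries the downstream start position as an ordinary internal A. Pooling them would dilute the downstream score from 80% to about 13%, or 0.8 divided by six.

But this protocol selects capped ends and ligates adapters to them, so each read identifies its own first nucleotide. Upstream reads passing through the downstream position don't count as starts there. Fragments broken at precisely that position lack a cap and should be rare after capture. Forty nucleotides is ample separation, even with the reduced sequence complexity after deamination.

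I also wonder whether folding could shield Am from nitrite and make it look methylated. Glyoxal treatment disrupts base pairing, however, and a terminal nucleotide is hard to bury. Since only 20% of ends are Am, even a 10% conversion failure would raise the score to just 82%. A ten-point gap would require half the Am at one site to escape, which seems unlikely under these denaturing conditions.

I therefore expect both sites to score about 80%, because each fraction is calculated from transcripts starting at that site. The fivefold abundance difference affects precision: the sampling standard error is roughly six percentage points at 50 independent reads and 2.5 points at 250.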